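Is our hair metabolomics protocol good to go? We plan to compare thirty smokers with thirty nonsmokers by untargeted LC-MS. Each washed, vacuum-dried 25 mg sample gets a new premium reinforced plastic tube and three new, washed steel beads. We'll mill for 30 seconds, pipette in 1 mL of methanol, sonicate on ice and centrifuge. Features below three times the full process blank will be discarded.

Best answer: Most people would ask about carryover between donors during milling, but new tubes and beads for every sample take care of that.

I'd stop at the point where the grinding container becomes the extraction container. Something that is clean when unpacked can still contaminate a sample once its surface has been gouged, because solvent reaches and dissolves material from the damaged layer.

In your protocol, steel does the gouging and methanol does the dissolving, and premium plastic is not exempt. Expect a raised background, with possible suppression of real hair compounds. Your blank threshold deals with the extra peaks but cannot restore weakened ones, so you could miss true differences between smokers and nonsmokers. How much you would lose depends on your tubes, as the evidence is limited and gives no general figure.

Add one step before you start. Tare a clean microcentrifuge tube for each sample and transfer the powder into it while dry, without the beads. Leave whatever clings to the milling tube, and don't scrape or wash it across. Weigh the powder, then add the methanol. Put the blanks through milling and a mock transfer too. The loss is easily corrected: divide each feature's intensity by the mass you transferred, rather than by the original 25 mg.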